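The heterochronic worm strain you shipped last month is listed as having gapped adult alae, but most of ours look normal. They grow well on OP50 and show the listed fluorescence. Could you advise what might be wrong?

The likeliest explanation is that the gaps are being missed or that culture conditions are weakening the phenotype. The fluorescence is reassuring, but it confirms only the transgene, which may be separate from the mutation.

Please check the listed temperature and penetrance first, as some alleles affect only a minority of animals. Starvation and especially passage through dauer can suppress many heterochronic defects, and worms often starve in transit or between chunks. Grow them well fed at the listed temperature for two or three generations.

Then pick L4s and score about 30 the next morning as young adults, alongside N2. Use DIC at 63x or 100x and follow the alae from head to tail, refocusing as you go. Short gaps are easy to overlook, and a dissecting microscope won't show them reliably.

If they still look normal, the stock may be mixed or have picked up a suppressor. Single about ten fluorescent L4s, score their broods, and genotype the mutation by PCR or sequencing. Keep and freeze a homozygous line that shows gaps. If the listed genotype includes a balancer, score the homozygotes that have lost it, since carriers should look normal.

If the mutation is absent or no line shows the expected phenotype, send us the strain name, growth temperature and counts, and request a fresh thaw.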